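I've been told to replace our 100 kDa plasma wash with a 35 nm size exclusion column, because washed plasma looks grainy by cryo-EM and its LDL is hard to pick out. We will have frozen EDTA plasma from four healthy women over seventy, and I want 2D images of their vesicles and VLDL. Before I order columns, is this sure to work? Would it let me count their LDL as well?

For vesicles and VLDL, yes, you can rely on the column to clear the granular background. For LDL, no: the separation is intended to remove it, so counts from that fraction would mislead you.

What you heard about the wash is right, though it rests on a small body of visual observation. Ultrafiltered human plasma is highly granular, and VLDL shows up while LDL stays indistinct. Retained protein is the probable reason, but the column's benefit does not depend on that explanation. Any washed grids you make should not be rejected for that appearance alone.

Give the blood two 15-minute spins at 2500 × g and 20°C, and pass the plasma through an 800 nm filter. Run 0.5 mL on a 35 nm qEVoriginal Gen 2 column in DPBS. Once 2.9 mL has eluted, collect four successive 0.4 mL fractions. Expect VLDL and vesicles in the same fraction, since they co-isolate.

Order the columns and image the second fraction from each woman, leaving LDL out of the tally.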